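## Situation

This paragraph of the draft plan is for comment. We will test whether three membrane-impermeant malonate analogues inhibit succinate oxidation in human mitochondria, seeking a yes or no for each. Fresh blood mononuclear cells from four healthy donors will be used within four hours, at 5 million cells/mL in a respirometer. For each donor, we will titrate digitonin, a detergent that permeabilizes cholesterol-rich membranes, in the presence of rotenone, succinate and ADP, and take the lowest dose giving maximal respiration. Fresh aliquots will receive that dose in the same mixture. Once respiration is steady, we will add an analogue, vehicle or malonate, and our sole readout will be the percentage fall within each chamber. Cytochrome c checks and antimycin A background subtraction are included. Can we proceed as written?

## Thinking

Let's start with the digitonin, since this sort of titration is most straightforward in uniform cultured cells, and you have a mixture of lymphocytes, monocytes and probably some platelets. The dose giving maximal respiration might leave some cells sealed. That would matter for absolute capacity per cell, but would it hide inhibition? Sealed cells admit little succinate, and rotenone blocks their respiration on most internal substrates. They should contribute almost nothing before or after the addition, so the percentage fall comes from the cells that were opened. Platelet mitochondria are human too, so their contribution does not spoil the question.

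Might the detergent instead damage mitochondria and mimic inhibition? You titrate for each donor, keep the cell density and mixture the same, and check with cytochrome c. Waiting for steady respiration and running vehicle covers drift, while antimycin A removes oxygen consumption outside the respiratory chain. These cells respire modestly, but five million per millilitre should be enough to see a clear fall, and malonate will show whether it is.

Competition deserves a thought, because abundant succinate can mask a weak competitive inhibitor. Malonate faces the same competition, however, and shows whether this kind of inhibition is detectable. Any yes or no applies to the concentrations tested, and you are not estimating binding constants.

The most serious candidate is the inner membrane. I know that the succinate site of complex II faces the matrix and that malonate reaches it through the dicarboxylate carrier, which an analogue might not use. An analogue could also block that carrier and lower respiration without touching the enzyme. Both would confuse a claim about direct enzyme inhibition. Your question, though, is whether succinate oxidation by mitochondria is inhibited. A compound that blocks entry is a true yes, and one that reaches the organelle but cannot affect it is a true no.

None of these objections undermines the stated aim, and I am fairly confident that four donors, with each chamber serving as its own baseline, will answer it. Proceed as written.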